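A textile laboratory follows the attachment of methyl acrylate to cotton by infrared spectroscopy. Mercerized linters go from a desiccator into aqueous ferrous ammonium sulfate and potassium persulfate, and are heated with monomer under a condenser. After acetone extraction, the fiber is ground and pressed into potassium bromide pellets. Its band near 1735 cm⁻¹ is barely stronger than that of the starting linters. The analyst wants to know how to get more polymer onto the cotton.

Most people would first purge with nitrogen, assuming that oxygen consumes the radicals. Consider, though, what produces the signal.

Band growth reflects bound ester, and roughly, bound ester = accessible sites × fraction initiated × units per chain. Purging addresses the last two factors. Drying probably closes pores and shrinks the first. If that factor is near zero, so is the product, whichever instrument measures it. Access must therefore be restored first.

Stir 0.5 g of linters in 100 mL of room-temperature water for 24 hours. In that water, under a condenser in a hood, add equimolar iron and persulfate at 40 °C, trying a few millimolar. Air is acceptable. After 10–15 minutes, slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Wash, Soxhlet-extract with acetone for 72 hours, and dry.

The pore explanation is unproven, so compare replicate soaked and unsoaked portions, extending the soak until band growth levels off. Confirm by weighing, using percent grafting = 100 × extracted dry mass gain / starting dry mass.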